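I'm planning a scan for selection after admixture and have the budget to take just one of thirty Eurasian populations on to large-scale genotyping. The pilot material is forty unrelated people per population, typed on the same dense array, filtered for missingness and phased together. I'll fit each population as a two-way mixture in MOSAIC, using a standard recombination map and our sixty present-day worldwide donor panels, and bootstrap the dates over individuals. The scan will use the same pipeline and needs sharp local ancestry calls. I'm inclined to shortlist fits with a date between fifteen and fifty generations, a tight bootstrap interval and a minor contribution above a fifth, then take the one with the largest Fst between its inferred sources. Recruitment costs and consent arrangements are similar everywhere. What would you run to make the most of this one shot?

Your date and proportion filters should give usable tracts of both ancestries. For the final ranking, consider what information the method uses to call a segment. MOSAIC never sees the sources themselves, and recognises them by the donor haplotypes they copy. If each panel is about equally related to both, even a real mixture of very distant sources will be hard to resolve. Donor coverage will differ among your thirty populations, so the largest Fst need not give the sharpest calls. A tight bootstrap offers little protection, since every resample uses the same donors.

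Run the thirty fits and shortlist as planned, then calculate Fst from each inferred source to each of the sixty panels. Summarise how much the two sources' distances differ across panels, which is what Rst measures. Genotype the population that ranks well on both this contrast and expected r-squared. Because expected accuracy assumes the model is correct, distrust a high value when the same panel is closest to both sources.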